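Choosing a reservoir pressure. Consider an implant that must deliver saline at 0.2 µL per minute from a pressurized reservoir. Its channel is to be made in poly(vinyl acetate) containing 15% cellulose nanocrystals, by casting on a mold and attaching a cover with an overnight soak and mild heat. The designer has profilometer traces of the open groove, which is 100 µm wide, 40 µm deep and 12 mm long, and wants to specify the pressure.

The pressure depends on roughly the cube of a height that these traces do not supply. A cast groove in this material keeps only a quarter to a half of its depth through soaking and bonding. Even halving this one would raise the predicted resistance about sevenfold.

The geometry must therefore be stabilized first. After a week of vacuum drying at 60 °C, leave the film on its mold and press both between PTFE sheets at 90 °C for one hour, at the lowest pressure that lets test pieces survive bonding. Press the cover on its slab too. Cool, demold, soak overnight in deionized water at 20 °C, and bond at 50 °C for 15 minutes.

Also narrow the channel to about 50 µm, since a wide, softened roof can adhere to the floor after implantation despite pressing. This width is only lightly tested, so verify it in your design.

Now section a bonded device and calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)] from viscosity μ, length L, flow Q, and measured width w and height h. Confirm the estimate by measuring delivery.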